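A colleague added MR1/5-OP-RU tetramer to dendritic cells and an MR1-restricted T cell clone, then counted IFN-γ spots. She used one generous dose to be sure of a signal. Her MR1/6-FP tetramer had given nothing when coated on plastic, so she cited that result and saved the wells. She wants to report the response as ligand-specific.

Her control was tested without dendritic cells. With them present, high doses of MR1/6-FP can activate a clone that ignores it on plastic, so she may be overstating specificity. This is known from one clone and remains unexplained, so she should check her own. She should titrate both tetramers at matched concentrations with dendritic cells, from well below 0.1 pM to her current dose. Plotting 6-FP against reagent-free cocultures will expose any upturn. She should then work where 5-OP-RU gives a clear, unsaturated response and 6-FP stays at background.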